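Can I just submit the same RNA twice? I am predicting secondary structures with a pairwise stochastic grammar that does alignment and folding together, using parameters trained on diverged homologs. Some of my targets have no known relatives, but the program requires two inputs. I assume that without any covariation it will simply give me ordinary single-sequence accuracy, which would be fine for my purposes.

Use a single-sequence grammar for those targets. Your pairwise model can read perfect conservation as support for pairing, probably because stems were better conserved in its training data. Duplicating the input then produces surplus pairs with no net gain in correct ones. Sensitivity stays level, while precision can lose up to ten points or so. This hasn't been established for every grammar. To test yours, fold known structures both ways and compare correct/reference pairs and correct/predicted pairs. If only the second fraction falls, duplication is causing overprediction.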